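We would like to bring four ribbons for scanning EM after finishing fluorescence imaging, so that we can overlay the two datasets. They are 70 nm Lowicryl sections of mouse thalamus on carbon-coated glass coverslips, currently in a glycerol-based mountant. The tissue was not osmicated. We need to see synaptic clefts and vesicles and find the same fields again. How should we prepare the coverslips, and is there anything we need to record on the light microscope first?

Make your navigation maps before removing the mountant, then wash, stain with heavy metals and dry the sections. Unosmicated Lowicryl can show clefts and vesicles well, especially if it was freeze-substituted with uranyl acetate, although membranes will be paler than in conventional EM. Take one ribbon through the whole process first.

On the light microscope, record a 10x mosaic of each entire ribbon and a 20x image around each field. Note section numbers, pixel sizes and stage coordinates relative to an asymmetric mark scribed well away from the ribbon. Include DAPI in every field, because nuclei and capillaries make the best shared landmarks. Images from an inverted microscope may be mirrored relative to the SEM. Check all fluorescence data now, as the metals and beam will destroy the signal.

Clean off any immersion oil, float the coverslip free in buffer without sliding it, and wash thoroughly, finishing with about five changes of ultrapure water over 30 minutes. Residual glycerol contaminates the surface under the beam.

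Stain with 2 to 5% filtered aqueous uranyl acetate for 20 to 30 minutes, rinse well, then apply Reynolds lead citrate for 1 to 5 minutes in a covered dish with NaOH pellets to limit precipitate. Rinse in freshly boiled, cooled water and air dry. If the trial lacks contrast, treat the others with fresh 0.1% potassium permanganate in 0.1 N sulfuric acid for about a minute, then rinse, before the uranyl acetate.

Bring the coverslips in a dust-free box, sections up. They should be mounted on stubs with silver paint bridging the carbon surface to the metal. Add a few nanometers of carbon only if they charge.

For field emission SEM, start around 2 to 5 kV with backscatter detection and 2 to 3 nm pixels. Focus beside your target to avoid beam marks, and collect a wider image containing several nuclei so that you can register the detailed images to DAPI through it.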